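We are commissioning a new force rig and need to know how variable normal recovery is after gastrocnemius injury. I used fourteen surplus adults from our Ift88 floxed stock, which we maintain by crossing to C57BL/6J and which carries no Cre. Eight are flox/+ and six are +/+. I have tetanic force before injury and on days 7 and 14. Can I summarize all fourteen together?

The usual approach is to pool flox/+ with +/+, and it fails when Cre has deleted one Ift88 copy in muscle stem cells. That loss can reduce ciliation and regeneration, lowering the supposedly normal reference. Your stock has no Cre, so all fourteen mice retain two working copies, and you can pool them.

Divide each mouse's day 7 and day 14 force by its own preinjury value. Then report the mean and standard deviation across all fourteen at each time as your estimate of normal recovery and its variability.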